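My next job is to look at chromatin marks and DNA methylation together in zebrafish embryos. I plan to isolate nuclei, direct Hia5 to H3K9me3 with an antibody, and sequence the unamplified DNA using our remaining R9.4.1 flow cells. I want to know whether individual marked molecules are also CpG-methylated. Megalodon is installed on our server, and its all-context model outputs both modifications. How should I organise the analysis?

One program for both marks is tempting, but my label could ruin my CpG measurement. The 6mA from Hia5 alters the pore current. On amplified DNA labelled in vitro, that leaves this model's per-read CpG calls close to guessing, while nanopolish and nanoHiMe hold up. On antibody-labelled human DNA its averages still match bisulfite well, if less closely than nanoHiMe's, but my question is about single molecules. For fish nuclei at my labelling density, I should treat this as a risk to check, and check nanopolish's tolerance too.

1. I will prepare an IgG or unlabelled control from the same batch of embryos and keep the raw signal from every run.

2. I will call CpGs with nanopolish. Log-likelihood ratios of 1.5 and above count as methylated, those of −1.5 and below count as unmethylated, and the others get no call. I expect a small loss of accuracy from the label.

3. I will get 6mA from nanoHiMe in 50-bp windows. It cannot locate the mark at single bases, but windows will do for finding labelled stretches.

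4. To vet Megalodon, I will run it and nanopolish on the same labelled reads and on the control. I will compare both with one bisulfite reference from the same developmental stage, at identical CpGs, inside and outside the labelled peaks.

5. To measure single-read accuracy, I will split an amplicon among four treatments: M.SssI, Hia5, both and neither. M.SssI fixes the true CpG state, so I can count each caller's errors with and without 6mA. This also works if I cannot find suitable bisulfite data.

6. If Megalodon trails nanopolish only where there is 6mA, I will drop it. A similar gap in the control would point to a general difference between callers. A caller passes if it performs about equally with and without the label.

I will build the pipeline around nanopolish for CpGs and nanoHiMe for 6mA, and order the amplicon primers today.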